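Gene disruption screens are meant to reveal which genes a malaria parasite cannot live without. When no mutant grows, the gene is labelled essential. But constructs also fail for technical reasons, and the same fault returns with each attempt, so repetition lends confidence to an inflated list.

Daily imaging of developing mouse cortex is meant to count presynaptic sites gained and lost. The marked spots move, however, and an old one in a fresh position is scored as new. Keeping only large, trustworthy-looking spots fails because they travel too. Both methods turn mundane discrepancies into events, and the obvious safeguard lets them through.

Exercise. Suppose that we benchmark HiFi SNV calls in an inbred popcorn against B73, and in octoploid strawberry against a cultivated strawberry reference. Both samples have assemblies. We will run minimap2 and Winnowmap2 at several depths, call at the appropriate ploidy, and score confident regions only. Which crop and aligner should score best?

Solution. Each well-supported mismatch will be accepted as an event. Wherever that rule applies, recurring errors swell the count, and more data reinforce them. Repeat-rich popcorn carries sequence that B73 lacks, and its reads align confidently to related copies. Extra depth resembles another attempt with the faulty construct. The mask resembles the size filter, since it limits what is scored without establishing where it came from. Expect clustered false SNVs in popcorn.

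Mismapping can cost more than polyploidy, but the winning crop cannot be named in advance, because octoploid strawberry brings its own dosage errors and may confuse reads among similar subgenomes. Expect minimap2 to beat Winnowmap2 on F1, though they are level in humans. The analogies cannot supply that ranking, which rests on sparse evidence and truth sets that may favour minimap2. Test the explanation by simulating 10-fold and 30-fold reads from each assembly. Rerun with only reads having over half their bases from one-to-one regions. Popcorn's precision should improve, and extra depth should stop hurting.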